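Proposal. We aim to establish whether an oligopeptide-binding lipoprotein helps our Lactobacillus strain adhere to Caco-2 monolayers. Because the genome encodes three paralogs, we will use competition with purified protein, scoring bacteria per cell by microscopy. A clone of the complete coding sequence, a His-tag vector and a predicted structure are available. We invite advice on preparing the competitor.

Review. Expressing the clone as it stands would preserve any region that binds the bacterium along with the one that binds the host. A reagent with both grips can link the very partners it was meant to keep apart. Here it would load extra lactobacilli onto the monolayer, concealing inhibition and inviting you to abandon a good candidate.

Since bridging by a full-length adhesin can push adhesion up tenfold or more, budget for two constructs. Make the full-length protein, and use your structure to design the substrate-binding domain without the N-terminal region. Test each on Caco-2 cells and intact bacteria by flow cytometry, including antibody-only controls. Accept the fragment only if it retains host binding and shows background bacterial binding, and otherwise move its boundaries. Add it with the bacteria for an hour, initially at 0.1–10 µg/ml, and run the full-length protein and an irrelevant protein in parallel.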